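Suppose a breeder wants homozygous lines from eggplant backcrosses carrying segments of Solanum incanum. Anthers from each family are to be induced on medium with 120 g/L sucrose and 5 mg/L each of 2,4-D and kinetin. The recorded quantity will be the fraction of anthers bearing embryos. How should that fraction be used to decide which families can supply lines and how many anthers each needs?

A hasty reading would take a fraction of zero to mean that a family cannot make embryos. Consider how the number arises.

An anther is counted only if its microspores are at the right stage, begin to grow, and develop as embryos instead of callus. Therefore:

Embryo fraction = fraction of anthers responding × fraction of responders bearing embryos.

The last term can depend on the medium. In certain eggplant × Solanum elaeagnifolium backcross lines, it is zero on the breeder's medium, although the same genotypes form embryos in about a month on a different one. Overall response does not rise, but the kind of growth changes. One medium thus cannot separate a family's limit from a recipe's limit. Whether the incanum families behave this way has to be measured, by varying the medium alone.

First, use microscopy to find the anther length richest in vacuolate microspores. Chill such buds for 24 hours at 4 °C. Share each bud's anthers between the planned medium and the complete alternative of 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite.

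Next, give both sets eight dark days at 35 °C, followed by 25 °C with 16 hours of diffuse light daily. Subculture every 15 days on R medium, made with 4.55 g/L R basal mix, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.

Tally embryos and callus separately at one and two months. Grow cotyledon-stage embryos on the MS recipe minus zeatin riboside. Establish origin by flow cytometry, requiring diploids to have lost almost all donor marker heterozygosity.

Finally, calculate anthers needed = lines wanted ÷ confirmed doubled haploids per pilot anther. Assign a family to the alternative if it gives more microspore-derived embryos there. Otherwise keep the original medium, and try regenerating its callus before dropping the family.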